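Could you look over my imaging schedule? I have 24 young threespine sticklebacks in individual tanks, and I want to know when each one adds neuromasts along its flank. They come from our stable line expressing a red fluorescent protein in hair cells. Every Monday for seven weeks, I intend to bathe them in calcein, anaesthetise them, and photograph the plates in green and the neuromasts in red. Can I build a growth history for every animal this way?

Yes, you can. The concern in such work arises when growing sticklebacks receive DASPEI again and again, which makes neuromast labelling unreliable. Support for that is informal and varies by lab, so people using the dye should check against siblings stained for the first time. Your neuromast signal comes from a protein the fish make themselves, so DASPEI never enters the experiment. Calcein, your only stain, can be applied weekly to follow plates. Keep your Monday schedule, image the same 24 fish, and build the individual histories as planned.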